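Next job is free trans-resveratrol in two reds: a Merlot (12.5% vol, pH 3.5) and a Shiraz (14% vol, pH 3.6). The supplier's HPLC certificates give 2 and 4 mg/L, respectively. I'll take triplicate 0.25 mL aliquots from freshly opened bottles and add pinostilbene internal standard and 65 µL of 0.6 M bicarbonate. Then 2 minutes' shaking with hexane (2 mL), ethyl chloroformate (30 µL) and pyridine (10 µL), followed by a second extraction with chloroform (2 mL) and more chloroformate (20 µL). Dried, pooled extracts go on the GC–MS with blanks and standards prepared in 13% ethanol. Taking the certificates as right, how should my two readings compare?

Ethyl chloroformate caps the phenolic hydroxyls of resveratrol and pinostilbene, making both extractable and volatile enough for GC. Each reading comes from the ratio of their peak areas, so shared losses largely cancel.

Could the Shiraz's extra alcohol skew the comparison? Ethanol can consume chloroformate and alter partitioning, but the aliquots contain about 31 and 35 µL of it, a difference of only 4 µL against 2 mL of solvent per extraction. The 13% standards lie between the two. The first chloroformate addition is roughly 300 µmol, against just 2 to 4 nmol of resveratrol, and more follows. Any small change in yield should affect the internal standard in much the same way. The 0.1 unit pH difference is also minor, since both wines receive the same bicarbonate and pyridine.

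The aliquots hold 0.5 and 1.0 µg of free trans-resveratrol. The Shiraz should give about twice the Merlot's area ratio, with readings near 4 mg/L and 2 mg/L, respectively.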